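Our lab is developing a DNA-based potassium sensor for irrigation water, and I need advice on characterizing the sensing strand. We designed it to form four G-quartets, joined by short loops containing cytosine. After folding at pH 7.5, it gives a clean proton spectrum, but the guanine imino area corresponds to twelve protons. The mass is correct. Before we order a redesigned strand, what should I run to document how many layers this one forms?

Take the sample you have already folded through a pH series that goes below 6. Collect spectra at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Do not heat and refold along the way, or you will be comparing different conformer mixtures.

Your design may have worked. When loop cytosines pair against an outer quartet, protonation exchange can make that quartet's four iminos invisible around neutral pH. Running cold may fail to reveal them because the motion can remain too fast.

Should you need a fresh sample, choose its folding conditions before titrating. Try rapid and gradual cooling at about pH 5.8 and 7.2, looking for the cleanest preparation of your present conformer. Begin with 20 mM potassium phosphate and 30 mM KCl, as higher salt can raise the broad background after quenching in acid.

Inspect resolved aromatic signals throughout to make sure conformer proportions hold. Recovery of iminos amid an otherwise familiar spectrum points to local exchange. A new family of peaks points to refolding.

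Next, choose the spectrum with the greatest imino intensity, most likely an acidic one. Divide one conformer's total Hoogsteen imino area by four times its average resolved single-proton area. Use integrals because a nearly symmetric quartet can put four protons under one peak. Treat high-pH data as corroboration, since exchange with water can erase iminos there.

For cross-checks, look for one H5–H6 TOCSY cross-peak per cytosine, with fewer indicating exchange or overlap. Track guanine H8 shifts to find the affected quartet. Finally, establish each layer by its cycle of H1–H8 NOEs, resolving ambiguities with site-specific nitrogen-15 labels.

This explanation rests on little direct evidence, and your strand may truly have three layers. Some quadruplexes also change topology with pH, so accept the acidic count for your sensor only if the same fold persists to 7.5.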